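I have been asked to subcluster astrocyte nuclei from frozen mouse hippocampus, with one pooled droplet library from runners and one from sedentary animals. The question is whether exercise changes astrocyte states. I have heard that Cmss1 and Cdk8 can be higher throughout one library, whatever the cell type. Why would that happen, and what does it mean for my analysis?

The cause could be technical, or it could be real expression tied to individual mice or genotype. My design cannot tell, since animals and preparation change along with exercise. The shift is known in droplet data from whole mouse cortical glia, so in nuclei it is something to watch for. Standard exclusion lists miss both genes, leaving them free to distort subclusters. Luckily, the precaution is cheap under either explanation. I will remove both from the variable features before PCA, keep their counts, and credit neither to exercise without replicate libraries.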